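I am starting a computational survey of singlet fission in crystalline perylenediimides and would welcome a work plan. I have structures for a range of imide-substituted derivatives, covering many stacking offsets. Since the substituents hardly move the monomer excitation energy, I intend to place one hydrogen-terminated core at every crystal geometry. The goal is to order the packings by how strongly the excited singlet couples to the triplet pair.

One bare core will serve for part of your survey, but it may misplace the packings whose side chains rest over a neighbour. Those chains can enhance or suppress the coupling, by up to a factor of about two, with almost no effect on excitation energy.

Begin by sorting the untrimmed dimers according to whether chain atoms approach the other molecule's π core. Look especially hard at long-axis slips of about 2.7–3.2 Å combined with short-axis slips around 0.4 Å, but let the actual contacts decide.

Where the chains stay clear, your hydrogen model gives approximate couplings. Elsewhere, preserve the chain as far as the contacting atoms, with ethyl as the shortest replacement for longer alkyl or phenylethyl groups. Copy its orientation and the stacking geometry from the crystal. Methyl falls short of the contact too, so its agreement with hydrogen offers false comfort.

Next, prepare ground, excited singlet, triplet, cation and anion wavefunctions for each monomer, initially with CASSCF(8,8). Add both charge-transfer configurations to the singlet excitations and, independently, to the triplet pair, expecting roughly tenfold stronger coupling. For the resulting states i and f, with Hamiltonian elements H and overlap S, use

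V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²).

Include both exciton combinations, because the dark one may matter more.

Before production runs, check V against the complete substituent at one affordable level for every packing with contacts. Grow any cap that fails and reuse those that pass. The ethyl guideline has little direct validation, and the role of contacts is a geometric inference, so give branched and aryl substituents their own tests.

Finally, order only those packings separated by clearly more than the leftover truncation error. Should you move on to kinetics, compare V² exp(−ΔE/2kT), with ΔE defined as triplet-pair minus singlet energy and dynamic correlation included.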